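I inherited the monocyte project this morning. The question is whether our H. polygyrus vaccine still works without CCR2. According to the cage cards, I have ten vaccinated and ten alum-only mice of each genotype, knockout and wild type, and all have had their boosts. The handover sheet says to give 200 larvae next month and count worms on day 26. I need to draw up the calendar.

My first concern is days 7–9, when larvae tear back into the lumen. The vaccinated knockouts should survive and clear them, but the alum-only knockouts could bleed into the gut and die. Little is known about how often, so I'll try a few first, with agreed humane endpoints and close checks across days 6–10.

If they deteriorate, I'll move that group and some matched mice to day 5 for establishment counts. My day 26 conclusion will rest on the two vaccinated groups, with alum-only wild types proving infection. I'll plot survival too.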